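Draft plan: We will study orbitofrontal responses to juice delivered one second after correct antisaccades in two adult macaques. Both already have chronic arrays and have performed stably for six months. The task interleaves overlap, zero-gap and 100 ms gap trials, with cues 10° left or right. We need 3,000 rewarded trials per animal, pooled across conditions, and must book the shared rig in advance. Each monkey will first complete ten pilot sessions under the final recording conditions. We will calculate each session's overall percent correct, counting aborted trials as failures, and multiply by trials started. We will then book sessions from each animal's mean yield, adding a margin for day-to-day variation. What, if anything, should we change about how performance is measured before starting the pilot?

The booking depends on how many rewarded trials each monkey produces per session. With aborts counted as failures, the proportion correct multiplied by trials started is simply the number of correct trials. As long as each earns juice, that is the quantity you need.

The gap does more than vary timing, since releasing fixation early tends to encourage reflexive glances at the cue. Accuracy may therefore differ among conditions, and either monkey may favour one side. An overall percentage would hide that in a study of saccade control. Your target is pooled, though, and the pilot uses the final trial mixture, so those differences are already weighted appropriately.

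Juice also satiates, so performance may fade late in a session. That would mislead if you extrapolated from a short block, but complete sessions include the decline. The one-second delay gives the animal time to look away or lose interest, and the recording setup may affect comfort and working time. Any resulting loss of yield should likewise appear in a pilot run under final conditions.

Counting aborts as failures mixes motivation with ability, but either kind of failure costs you a reward, and your denominator matches your multiplier. Further learning is unlikely to shift the yield much after six stable months. Chronic arrays can lose signal over time, but that does not alter how you should count behavioural successes.

I would leave the performance measure unchanged and run the pilot as drafted. For each monkey, divide 3,000 by its mean yield, round up, and add your margin using the spread across its ten sessions. In the first session, just confirm that the calculated count matches the logged task rewards, in case a trial scored correct can lose its juice during the delay. I am confident that the measure suits the booking decision, with ordinary fluctuations in willingness to work being the main remaining uncertainty.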